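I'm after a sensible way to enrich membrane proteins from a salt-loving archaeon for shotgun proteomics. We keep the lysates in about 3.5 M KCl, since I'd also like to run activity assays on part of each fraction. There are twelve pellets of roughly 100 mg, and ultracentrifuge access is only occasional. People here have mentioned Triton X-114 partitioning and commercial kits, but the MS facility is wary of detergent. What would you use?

I'd pellet the membranes without detergent, batching all twelve into one ultracentrifuge booking. That keeps your enzymes in high salt. In 3.5 M KCl, Triton X-114 clouds at a lower temperature and its phase can float, while most kits aren't designed for that much salt.

Sonicate each pellet on ice in about 1 mL of your KCl buffer with protease inhibitors, then clear at 5,000 to 10,000 g for 10 minutes. Spin at about 150,000 g for two hours, wash in the same buffer and spin again. Membranes sediment slowly in dense brine, so keep the supernatants and check for a floating band.

Resuspend in KCl buffer and reserve the activity aliquots. Wash only the proteomics portion in low-salt buffer, optionally followed by cold 0.1 M sodium carbonate to strip peripheral proteins, repelleting each time. Digest 20 to 50 µg with trypsin in 1% sodium deoxycholate, remove that by acidification and ethyl acetate extraction, and desalt on C18. If the facility refuses all detergent, use urea with Lys-C and trypsin, accepting lower coverage of hydrophobic proteins.

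Without the ultracentrifuge, try freeze-thaw lysis and 20,000 g for two hours, which recovers larger fragments at lower yield. Pilot either route on one pellet, and remove KCl before running gels, because potassium precipitates SDS.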